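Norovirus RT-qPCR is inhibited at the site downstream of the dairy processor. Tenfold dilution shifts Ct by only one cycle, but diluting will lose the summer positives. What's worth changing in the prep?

I'd first add an inhibitor removal column after extraction, such as Zymo OneStep, and switch to an inhibitor-tolerant one-step mix, such as TaqMan Fast Virus. Neither requires diluting the RNA. If that isn't enough, target the likely dairy culprits, which are fat, protein and calcium.

- For fat, spin at about 4,000 g for 15 minutes at 4 °C and lift off the top layer. Keep and extract the pellet, since norovirus also binds solids.
- If the concentrate is still greasy, extract it with an equal volume of 1:1 chloroform and butanol in a fume hood, keeping the aqueous phase. Norovirus tolerates this, but an enveloped process control won't, so use MS2 or murine norovirus.
- For protein and calcium carryover, add proteinase K at lysis and use magnetic silica beads with an extra wash.

Compare these on one split sample, adding the process control beforehand and a separate RNA spike to each eluate. Choose the simplest prep that restores a tenfold shift of about 3.3 cycles and puts the spike within one cycle of water without losing recovery.

If inhibition persists, try twofold or fourfold dilution with extra replicate wells, or digital RT-PCR. Ask the dairy for its discharge and cleaning schedule too, because sampling around it may spare you most of this.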